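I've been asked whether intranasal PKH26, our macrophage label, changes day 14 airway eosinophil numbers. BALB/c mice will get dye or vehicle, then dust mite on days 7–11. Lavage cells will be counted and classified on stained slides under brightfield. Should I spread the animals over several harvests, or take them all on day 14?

Fluorescence spillover is the obvious worry, but brightfield counts are immune to it.

A lone endpoint does miss things that come and go, as when stem cell screens lose potent differentiation factors because the responding cells get outgrown. Here, dendritic cells may pick up dye during the challenges while monocytes and granulocytes stay negative. If I were assigning residency, that could inflate my counts, and I'd need challenge-week checks in exposed mice, plus baselines for both alveolar and interstitial labeling.

But that error requires using dye to identify cells, and I never do. Whatever the label does along the way, its net effect on day 14 eosinophils is in my count. I'll take every mouse on day 14 and compare dye with vehicle.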